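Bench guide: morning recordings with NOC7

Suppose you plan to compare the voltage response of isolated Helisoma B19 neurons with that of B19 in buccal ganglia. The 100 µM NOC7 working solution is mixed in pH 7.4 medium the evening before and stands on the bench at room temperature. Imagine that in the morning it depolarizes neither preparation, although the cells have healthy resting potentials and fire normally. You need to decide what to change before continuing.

Make fresh donor. The ganglion's own nitric oxide synthase is the concern when a dose works on isolated B19 and fails only in tissue. This solution fails in both, and it has stood overnight under conditions in which NOC7 has a half-life of about 10 minutes.

1. Discard the working solution. One hour is about six half-lives and leaves less than 2 percent of the donor, so by morning it is spent.

2. Prepare a concentrated stock in dilute sodium hydroxide, following the supplier's directions, and keep it on ice. Alkaline conditions slow its decomposition.

3. Dilute to 100 µM immediately before each application, because release begins as soon as the donor enters neutral medium. Confirm that the addition leaves the bath pH unchanged.

4. Keep the delay between mixing and application short and constant, so that each cell receives a comparable exposure.

5. Test an isolated B19 first. A depolarization of a few millivolts shows that the new solution is active.

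Once that response appears, resume the comparison with a new dilution for every recording.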